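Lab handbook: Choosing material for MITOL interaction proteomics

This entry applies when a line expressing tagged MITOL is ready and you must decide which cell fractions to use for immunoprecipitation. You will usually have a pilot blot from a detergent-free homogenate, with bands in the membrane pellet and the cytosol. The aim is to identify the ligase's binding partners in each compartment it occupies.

First establish whether the soluble MITOL existed before lysis. Although it spans the membrane four times, a considerable amount can detach during handling, so a cytosolic pull-down could identify partners acquired in the tube.

1. Supplement cold lysis buffer with NMS-873, initially at 10 µM, a dose borrowed from work on intact cells. It inhibits p97/VCP, which may keep extracting MITOL in homogenates despite protease inhibitors. Do not dose the culture, since that blocks genuine relocation.
2. Homogenize half the cells in this buffer and half in buffer with vehicle. The pair tests the drug's effect. Work promptly on ice to limit enzyme activity.
3. Remove nuclei and centrifuge at 3,000 × g to collect a mitochondria-rich pellet, P1. This also contains peroxisomes.
4. Centrifuge the remaining liquid at 100,000 × g, saving both the peroxisome-rich pellet, P2, and the supernatant, S. This separates light membranes from soluble protein.
5. Blot equal cell equivalents of input and all fractions so that signals can be added. Probe for MITOL, mitochondrial TOM20, peroxisomal PMP70 and cytosolic LDH. P2 should have almost no TOM20. Good markers cannot rule out detachment, because TOM20 can stay behind when MITOL leaves.
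6. Check that P1 + P2 + S matches the input, to catch losses. Calculate the released share as S/(P1 + P2 + S) and the peroxisome-rich share separately as P2/(P1 + P2).
7. Compare the halves. Less release with NMS-873 points to a handling artifact. If they match, titrate the drug and see whether S grows as the homogenate stands. These checks matter because neither the mechanism nor the drug's independent benefit is established.
8. Image intact cells, preferably with an endogenous tag, since detachment is known from overexpressed, tagged protein. Pursue cytosolic partners only if imaging also shows dispersed MITOL, as can happen when the import receptor TOM70 is depleted.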